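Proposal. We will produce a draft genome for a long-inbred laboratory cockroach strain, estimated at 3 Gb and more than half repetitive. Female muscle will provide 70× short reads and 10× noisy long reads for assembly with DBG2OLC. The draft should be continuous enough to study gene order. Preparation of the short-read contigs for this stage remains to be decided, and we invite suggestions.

Review. The undecided step sets the reference points by which other fragments will be placed. Such points need to be distinctive more than they need to be numerous, because one that recurs widely makes separate regions appear to touch.

For this project, contigs made from collapsed repeats would probably create false overlaps among the long reads. Passing everything along could shorten and fragment the draft, losing the gene neighbourhoods you want. This has little testing across species, so present it as a risk that you will measure.

I suggest committing to a depth-versus-length plot of unscaffolded contigs, with the single-copy band defined by the longest ones. Retain contigs exceeding roughly 300 bp whose depth lies within 50% of that band's centre, adjusting to the plot. Budget for an unfiltered control under the same settings, and check read mapping before trusting gene order. State explicitly that discarding most contigs, and even 40% of their sequence, is acceptable, because the criterion is whether the final assembly becomes longer and more contiguous.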